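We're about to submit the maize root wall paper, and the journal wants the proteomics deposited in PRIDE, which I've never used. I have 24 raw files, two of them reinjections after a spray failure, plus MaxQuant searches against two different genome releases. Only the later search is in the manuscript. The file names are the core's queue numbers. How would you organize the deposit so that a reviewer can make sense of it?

I'd make one submission containing the raw files and only the manuscript's search, with a table linking queue numbers to samples.

1. Keep the raw file names, because MaxQuant's output refers to them.
2. List each file's sample, condition, biological replicate, MaxQuant experiment name and manuscript label. SDRF is PRIDE's preferred format for this.
3. Check mqpar.xml or summary.txt to see which files were searched, and include all of those. Label both reinjections. Omit failed originals if they weren't searched, and explain that in a short README.
4. Zip the later search's txt folder, and add mqpar.xml and the exact FASTA. State the genome release and MaxQuant version.
5. Create a PRIDE account and upload with their submission tool, marking instrument files as RAW and MaxQuant output as SEARCH. This normally counts as a partial submission, which most journals accept. If yours requires a complete one, ask the core about mzIdentML or mzTab export.
6. Keep the dataset private, put the PXD accession in the manuscript, and give the editor the reviewer access details after testing them yourself.

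Start now, since the accession can take several working days, and have the core confirm your sample mapping before uploading. Remember to make the dataset public when the paper appears.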